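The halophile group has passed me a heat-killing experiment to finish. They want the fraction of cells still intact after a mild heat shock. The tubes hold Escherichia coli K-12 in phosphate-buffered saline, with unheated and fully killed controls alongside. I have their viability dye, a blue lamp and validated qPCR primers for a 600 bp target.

I will add propidium monoazide directly to half of each sample, then incubate in darkness, illuminate and amplify as usual. Would anything interfere? With Halobacterium in brine, salt and apparently the S-layer hinder the dye, so I would need 2 M NaCl with 15% sucrose, EDTA and a long amplicon. But these are K-12 cells in ordinary saline, with neither obstacle, so the standard preparation is right. After checking both controls, I will calculate the intact fraction as 2^−(ΔCt − live ΔCt), where ΔCt is the delay caused by the dye.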